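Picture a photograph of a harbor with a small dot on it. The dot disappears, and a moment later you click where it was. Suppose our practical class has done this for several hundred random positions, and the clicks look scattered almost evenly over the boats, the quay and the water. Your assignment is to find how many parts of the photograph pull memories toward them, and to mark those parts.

Feed every answer back in as the target for somebody else. This is called iterated reproduction, and it works because a bias too faint to see once accumulates with repetition. If people share a prior and sample from their posterior, the positions converge to that prior.

Launch about 500 chains from random locations. Allow a second of viewing and a second of waiting, and displace the photograph before the response. Go through some 20 new viewers per chain, continuing until the overall pattern holds still. Then blur the last positions with a Gaussian whose width is 0.04 of image size.

Why not just fit four prototypes? You would have supplied the very number you were asked to discover, even if you dragged them to the corners. Adjacent regions would merge, and a band along the quay would become a point.

So describe the whole landscape, including how strong and elongated each region is. Trust peaks that persist across split halves and different blurs, and test whether neighboring errors share a direction, since precision alone can gather dots. Finally, quote viewing time and smoothing beside your number. A briefer look or a broader blur can lower it.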